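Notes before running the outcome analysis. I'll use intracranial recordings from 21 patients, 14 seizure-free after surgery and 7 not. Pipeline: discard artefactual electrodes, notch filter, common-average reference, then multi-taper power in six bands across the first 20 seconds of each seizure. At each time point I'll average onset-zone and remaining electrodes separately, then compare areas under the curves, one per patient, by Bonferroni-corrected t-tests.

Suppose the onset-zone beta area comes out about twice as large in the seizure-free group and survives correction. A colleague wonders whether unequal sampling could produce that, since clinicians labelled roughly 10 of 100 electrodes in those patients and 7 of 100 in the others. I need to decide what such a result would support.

My first question is whether electrode count can move this measure at all. I'm averaging power within the onset zone, so ten electrodes give no larger an expected value than seven. The smaller set is somewhat noisier, by roughly 20% in standard error if contacts were independent, but that variation is already part of the between-patient scatter. Selection could matter, although if clinicians label the most striking contacts first, extending the list to ten should dilute the seizure-free average.

Count could also enter through the common-average reference, which subtracts some onset-zone signal from itself. If that activity were equal and perfectly coherent across the labelled contacts, I'd retain about 81% of its power with ten of 100, and 86% with seven. That is a difference of roughly 6%, and it works against the seizure-free group. With incoherent activity it would be smaller still. Neither route comes close to producing a doubling.

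I would therefore read the result as a real association: in this cohort, clinically labelled onset zones show greater beta power during the first 20 seconds in patients who became seizure-free. Ten versus seven electrodes doesn't explain it. It would be consistent with those labels better capturing the seizure-generating tissue, though it wouldn't establish that mechanism or predict outcome for an individual. I'd run the analysis as planned, and use the remaining-electrode curves to see whether the difference is focal or widespread.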